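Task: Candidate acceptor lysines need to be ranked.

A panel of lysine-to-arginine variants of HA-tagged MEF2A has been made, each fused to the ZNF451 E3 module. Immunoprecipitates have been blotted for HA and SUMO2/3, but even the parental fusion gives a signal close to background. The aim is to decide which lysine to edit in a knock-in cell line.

Ranking requires a strong parental signal, so prepare the panel without proteasome inhibitors. Trying to rescue it with MG132 can instead diminish modification, probably by reducing available SUMO2/3, and make variants harder to distinguish. Define background using a module with both SUMO-interacting motifs mutated, as single mutants may keep working in cells. Then rank variants by their loss of SUMO2/3 signal per unit of HA. The inhibitor's effect is inconsistent across labs, so first try the parental fusion with and without it, and use it only for a demonstrated gain.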